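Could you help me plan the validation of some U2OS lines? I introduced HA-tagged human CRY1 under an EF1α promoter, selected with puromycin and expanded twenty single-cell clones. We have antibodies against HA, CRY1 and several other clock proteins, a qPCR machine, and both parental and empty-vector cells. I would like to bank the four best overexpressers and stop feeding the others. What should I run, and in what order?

A working CRY1 clone can contain less total CRY1 protein than its parent, even with ten times the mRNA. CRY1 inhibits CLOCK-BMAL1, which cuts production of both endogenous CRY1 and the PER proteins that shield it from degradation. Never make increased protein a condition for keeping a clone, even just to reduce your flask count.

1. Harvest clones and controls from the same culture format, since suspension growth alone can lower CRY1.
2. Probe for HA. Advance everything with a full-length band, however faint.
3. Load equal amounts on a gel that separates HA-CRY1 from the faster endogenous protein, and probe for CRY1. Choose exposures suited to signals at or below parental. Record each band and the sum without rejecting anything. A diminished endogenous band suggests an active transgene.
4. Measure DBP mRNA in all HA-positive clones and both controls, using replicate cultures. Avoid glycolytic references such as GAPDH, because CRY can repress that pathway. Subtract reference Ct from DBP Ct to get ΔCt, subtract the parental ΔCt to get ΔΔCt, and calculate 2^(−ΔΔCt). Working clones should give values below one.
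5. Blot for PER1 and PER2, which should decline, and BMAL1, which should rise.
6. Wherever total CRY1 is low, measure total CRY1 mRNA to check for silencing, and check whether HA could mask the CRY1 antibody's epitope.
7. Drop clones lacking tagged protein or a DBP response, taking your cutoff from the scatter among control replicates. Bank four independent clones with reproducible repression and the best agreement across the loop, without reference to the phenotype you plan to study.

The protein decrease rests on limited evidence and could reflect clonal variation, while faster degradation remains a proposed explanation. Your independent clones will show whether it happens in your cells, so accept it without demanding it. Describe the banked lines as having increased CRY1 activity.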